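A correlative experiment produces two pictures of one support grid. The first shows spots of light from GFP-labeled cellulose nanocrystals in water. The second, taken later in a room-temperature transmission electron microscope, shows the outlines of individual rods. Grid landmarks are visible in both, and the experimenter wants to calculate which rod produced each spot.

Immobilize the crystals in about 1% gelatin before recording the first picture. The reason follows from how the coordinates arise.

A crystal seen at position x by fluorescence appears in TEM at y = T(x) + d. Here T is the rotation, scaling and translation between instruments, and d is that crystal's own movement. Landmarks determine T. However, the grid must dry before entering the vacuum, and retreating water drags each crystal differently, often into clumps. No shared transformation can remove d.

Could the order change? Starting with TEM damages the sample, while drying first sharply dims GFP. Drying therefore falls between the pictures, and d must be made small physically. Gelatin does this while preserving fluorescence and leaving the rods visible to electrons.

Combine equal masses of 0.002 mg/mL labeled crystals and 2% gelatin. After 15 minutes at 45 °C, cool to room temperature, deposit 5 µL for 2 minutes, and blot. Record fluorescence promptly, then dry for TEM without rinsing. The remaining d has not been quantified, so verify that local spot patterns agree.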